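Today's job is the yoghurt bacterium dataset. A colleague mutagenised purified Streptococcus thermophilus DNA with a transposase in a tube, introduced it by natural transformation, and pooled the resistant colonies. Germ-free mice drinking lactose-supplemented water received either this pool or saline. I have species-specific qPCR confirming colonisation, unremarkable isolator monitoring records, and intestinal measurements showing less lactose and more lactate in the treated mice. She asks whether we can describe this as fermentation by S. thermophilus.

Natural transformation means that the cells took up naked DNA, so S. thermophilus was the only living thing used to make this pool.

I looked at that line because a lactate result from a library in germ-free mice would worry me if the library had come from conjugation. An E. coli donor can persist through antibiotic selection even when deprived of the diaminopimelic acid it needs, then travel with the pool and ferment in the gut. Streptococcal primers would never show it. In that case I would look for donor in the gavage stock and the mice before interpreting anything. Her method had no mating step, and I have no reason to order those assays.

I'll get on with comparing lactose and lactate between groups, using matching gut segments and taking cage into account. I'll put the effect sizes and intervals next to the qPCR loads. If the differences hold, I'll tell her that lactose fermentation by S. thermophilus is the right reading.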